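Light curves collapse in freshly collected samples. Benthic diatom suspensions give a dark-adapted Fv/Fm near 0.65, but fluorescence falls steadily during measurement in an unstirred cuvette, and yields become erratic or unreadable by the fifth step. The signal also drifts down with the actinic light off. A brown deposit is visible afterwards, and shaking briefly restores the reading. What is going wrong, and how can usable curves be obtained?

The cells are almost certainly settling out of the measuring beam, which explains the dark drift, deposit and recovery on shaking.

1. Use a magnetic micro-stirrer at the lowest effective speed, pausing a few seconds before each flash if it adds noise. Fluorescence that holds steady for several minutes in darkness confirms the fix.
2. Without a stirrer, resuspend gently with a pipette at the same interval before each flash, and shorten steps to 10 to 20 seconds.
3. For sandy or clumpy samples, let cells settle in a shallow dish and measure the thin layer with a fixed fibre optic probe.

Set the gain on a mixed sample, zero on filtered site water, and use a fresh aliquot per curve. Repeat the earlier curves, since settling biases even their early steps.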